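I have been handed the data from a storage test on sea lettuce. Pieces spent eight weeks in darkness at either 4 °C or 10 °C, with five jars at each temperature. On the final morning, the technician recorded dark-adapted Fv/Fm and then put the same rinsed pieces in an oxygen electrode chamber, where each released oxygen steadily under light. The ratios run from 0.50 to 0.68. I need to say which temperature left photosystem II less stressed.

My first question is whether these ratios come from working tissue. After weeks of darkness, algae can retain a respectable Fv/Fm even though electron transport has become undetectable. If I had only the ratios, I would need rapid light curves before describing anything as active.

Here, though, every piece released oxygen steadily in the light on the same morning. That oxygen comes from water splitting at photosystem II and requires sustained electron flow. Activity is already established for the very tissue that was measured, so I can use Fv/Fm as a stress indicator in the usual way.

I will calculate (Fm − Fo)/Fm from each piece's minimum and maximum fluorescence, then average within jars, which gives five replicates per temperature. I will plot those values and report the difference between the means with a Welch 95% confidence interval. If one group is clearly higher, I will describe it as showing less photosystem II stress at eight weeks. If the interval spans zero, I will say that the data do not clearly favour either temperature.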